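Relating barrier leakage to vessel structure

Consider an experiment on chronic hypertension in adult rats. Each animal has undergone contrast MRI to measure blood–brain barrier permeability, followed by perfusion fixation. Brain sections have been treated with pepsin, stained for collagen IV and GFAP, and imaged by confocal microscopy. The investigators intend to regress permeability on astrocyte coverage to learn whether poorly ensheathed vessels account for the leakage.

Such images record only the walls that stain, and in fixed rat brain the segments richest in GFAP often show little collagen IV, despite pepsin. A collagen mask therefore tends to understate coverage, possibly by different amounts in different animals, distorting the regression. Before fitting it, stain spare sections with an independent vessel marker, confirming that it continues through GFAP-dense stretches and preserves GFAP staining. From that channel alone, calculate each rat's percentage of vessel surface within a fixed distance of GFAP. The bias has not been quantified, so estimate it by repeating the calculation on collagen-positive segments.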